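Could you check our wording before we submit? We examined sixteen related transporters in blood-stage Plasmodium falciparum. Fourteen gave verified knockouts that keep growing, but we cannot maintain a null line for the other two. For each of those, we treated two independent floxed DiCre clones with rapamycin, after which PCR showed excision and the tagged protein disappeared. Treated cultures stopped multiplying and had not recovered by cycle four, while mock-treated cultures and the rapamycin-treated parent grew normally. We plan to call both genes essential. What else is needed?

You can call both essential. I would hesitate if the claim rested on never recovering integrants, because construct and locus problems recur across selections and can explain most failures in a redundant family. Such genes have to stay undetermined. In your case, the modified parasites existed, you confirmed loss of the gene and protein, and proliferation then stopped. Failure to modify the locus cannot explain that result, so there is no technical failure rate to allow for.

Write it up in the ordinary way.

1. Show the excision PCR and protein loss beside the growth curves.
2. Plot each clone with its mock-treated control across all four cycles, and include the treated parent to show that rapamycin and recombinase activation do not account for the arrest.
3. Describe the two genes as essential for asexual blood-stage growth under your culture conditions.
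4. List the other fourteen as dispensable in vitro, giving the genotyping evidence and reporting any growth defects separately.

Your independent clones already supply the confirmation I would ask for, so this claim needs no further experiment.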